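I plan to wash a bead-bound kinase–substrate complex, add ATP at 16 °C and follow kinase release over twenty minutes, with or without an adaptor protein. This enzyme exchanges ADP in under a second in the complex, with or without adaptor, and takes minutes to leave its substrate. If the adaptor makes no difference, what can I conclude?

Best answer: Washing before an assay can remove weakly attached components, just as purification possibly dislodges antibody fragments from influenza antigen before imaging. With aPKC–Par6 bound to Lgl, probable loss of ADP lets ATP bypass the slow step that Cdc42 and Crumbs appear to accelerate, so those beads need Mg-ADP first.

But that concealment requires ADP departure to be the regulated bottleneck. Yours leaves in under a second either way, which cannot account for a wait of minutes. Add ATP directly to the washed beads, without preloading, and compare initial rates. Matching curves would mean that the adaptor doesn't detectably speed release under your conditions.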